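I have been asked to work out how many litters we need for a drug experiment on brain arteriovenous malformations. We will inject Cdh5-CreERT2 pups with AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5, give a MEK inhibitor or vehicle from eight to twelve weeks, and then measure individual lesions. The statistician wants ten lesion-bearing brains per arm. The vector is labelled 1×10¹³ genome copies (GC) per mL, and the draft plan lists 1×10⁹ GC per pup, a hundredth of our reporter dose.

Before counting litters, I need to know how many lesions that dose makes. Being far below our reporter dose tells me little, since a reporter has to reach many cells and a malformation needs only a rare initiating event. At 1×10⁹ GC I should expect around sixty lesions per brain and early deaths. We would be testing the drug on whichever mice happened to survive, with lesions too crowded to measure separately.

I want about two per brain, so I will work backwards. The mean count is roughly λ = dose/(1.6×10⁷ GC), which puts me near 3×10⁷ GC, some thirtyfold below the draft.

That rule rests on little evidence, and titres differ between facilities. I will first pilot our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording counts, spacing and survival to twelve weeks. Changing the injection age, capsid, promoter or mouse background would mean calibrating again.

For a 10 µL injection I need 3×10⁹ GC/mL. Using PBS with 0.001% Pluronic F-68, I will dilute the stock 1:100, then 1:10, then mix three parts with seven parts diluent. Each anaesthetised P5 pup gets this retro-orbitally, with 100 µg tamoxifen in corn oil subcutaneously in the same session. Cre-positive controls get empty vector and tamoxifen.

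Now I can estimate numbers. With Poisson counts and λ = 1.9, about 85% of brains will have a lesion. Assuming 80% survival, I need 20/(0.80 × 0.85), or 30 Cre-positive pups. If half of each litter carries Cre, that means 60 births, plus controls and a margin. I will revise this after the pilot.

Lesions may be just 300–500 µm across and can lie anywhere, so I must survey whole brains and confirm feeding arteries and draining veins in a subset by latex infusion and clearing. If I see dozens of lesions or deaths around weaning, I will cut the dose at least tenfold and inspect the spinal cord and spleen for bleeding.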